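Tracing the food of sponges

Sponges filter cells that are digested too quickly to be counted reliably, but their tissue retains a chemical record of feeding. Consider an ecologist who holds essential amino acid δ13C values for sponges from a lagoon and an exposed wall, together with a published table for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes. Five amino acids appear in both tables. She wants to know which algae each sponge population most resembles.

Keeping the shared columns seems harmless, but a published separation belongs to the panel that produced it. These four groups separate on Ile, Leu, Lys, Phe, Thr and Val, and they tolerate the loss of Lys. Remove Ile, and diatoms overlap prasinophytes. An amino acid can be indispensable even when others dominate the first discriminant axis.

Begin, therefore, by identifying which measurement is absent. For every sample, calculate centred value = δ13C − that sample's panel mean. Fit linear discriminant models to the cultures with the full and shared panels, recentring for each and discarding one redundant centred column. Read the cross-validated confusion matrices pair by pair, since good overall accuracy can conceal two merged sources. The dependence on Ile rests on a single library and should be verified this way.

Where the pair merges, measure Ile or report one combined source. Finally, inspect each sponge's distance from the clusters. Sponges also eat cyanobacteria, which this library omits, and the classifier will label them regardless. Assignments express resemblance and cannot be read as diet proportions.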